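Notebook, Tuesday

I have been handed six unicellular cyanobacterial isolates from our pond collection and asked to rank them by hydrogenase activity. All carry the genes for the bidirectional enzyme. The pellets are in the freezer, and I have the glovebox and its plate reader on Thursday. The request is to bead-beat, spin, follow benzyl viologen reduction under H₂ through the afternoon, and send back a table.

What would make my ranking wrong? If I pipette straight from the spin, I may be ranking how quickly each lysate gives out. That can happen in half an hour despite the glovebox. I need to desalt and then add reduced glutathione, or I could miss about half the peak activity, with no assurance that every isolate loses the same share.

So I need six 5 mL desalting columns and plenty of anoxic 50 mM phosphate, pH 6.8, with 10% glycerol. Inside the box, each column gets 25 mL of buffer and then 0.5 mL of supernatant. I'll recover the protein in about 2.5 mL, and only then measure its concentration. Each sample goes to 0.5 mg/mL with 2.5 mM reduced glutathione. I'll make that stock on Thursday, since the oxidized form slows the reaction.

Would more be safer? No, 10 mM lengthens the lag and costs a little activity. I'll save it for any tube that meets air, and expect only partial recovery.

I'll start reactions with one volume of extract in ten of H₂-equilibrated buffer, at 30°C and 1 mM final benzyl viologen, then read 545 nm for 200 minutes. Strong samples may need less protein to stay linear. My standards will be dye reduced with titanium(III) citrate on the same plate.

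To get µmol H₂/min/mg, I'll multiply the blank-corrected slope per minute by the mL in the well, then divide by 2, by absorbance per mM, and by mg protein added. My table needs the first 30 minutes, the fastest 30, and minutes 120–150.

I must check that thiol alone and hydrogenase-free extract leave the dye colorless, and whether that extract bleaches prereduced dye, since my rates are net.

I can't assume pond isolates all benefit. I'll run untreated and desalted-only portions alongside, plus wells with 2.5 mM glutathione in the mix.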